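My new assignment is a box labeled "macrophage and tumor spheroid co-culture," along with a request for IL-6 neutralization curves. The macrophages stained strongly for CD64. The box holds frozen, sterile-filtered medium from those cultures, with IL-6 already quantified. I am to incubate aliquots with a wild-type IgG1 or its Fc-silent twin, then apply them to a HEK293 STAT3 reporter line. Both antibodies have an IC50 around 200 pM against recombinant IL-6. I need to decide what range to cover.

Samples like these arise when cells secrete into medium that is later harvested, leaving a fixed stock of cytokine. What matters for my curves is which cells are present when the antibody does its work.

If I were dosing living macrophages alongside the reporters, I would allow for the apparent difficulty of intercepting newly released cytokine. I would provisionally put the silent antibody at 5-20 times baseline and the wild type near baseline, thanks to its hold on CD64. But the macrophages were filtered out before these tubes were frozen. Their staining has no bearing on my plate, and both antibodies get the same chance to bind in advance.

I will therefore plan around 200 pM for each. I will dilute the medium to match the IL-6 concentration in the recombinant assay, premix for an hour with ten threefold antibody dilutions from 20 nM, and add it to the reporters. Antibody-free medium and a recombinant IL-6 curve will serve as controls. Ordinary four-parameter fits, with both plateaus visible, will answer the request.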